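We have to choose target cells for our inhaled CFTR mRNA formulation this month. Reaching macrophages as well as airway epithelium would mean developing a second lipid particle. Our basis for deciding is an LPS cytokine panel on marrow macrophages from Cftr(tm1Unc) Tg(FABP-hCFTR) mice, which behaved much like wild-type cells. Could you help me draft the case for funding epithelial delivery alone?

Don't drop macrophage delivery on this evidence. That strain's intestinal rescue transgene is also expressed in macrophages, so your cells probably already had the human CFTR you propose to deliver. Whether it normalized their cytokines is unproven, but the panel cannot show that they do without it.

Make the funding decision conditional on a repeat using transgene-free Cftr-null donors and wild-type littermates. First confirm deficiency in the differentiated macrophages with RNA and protein assays covering mouse and human CFTR. Epithelial development can proceed while you find out.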